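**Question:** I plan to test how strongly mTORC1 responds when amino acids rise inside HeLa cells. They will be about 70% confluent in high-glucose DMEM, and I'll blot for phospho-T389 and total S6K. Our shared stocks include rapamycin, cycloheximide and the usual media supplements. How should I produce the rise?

**Best answer:** Cycloheximide would make unused amino acids accumulate, but by blocking something with other jobs. When a blocker reaches your readout by two routes, treated minus control contains both. Lake ecologists meet this with BES, which inhibits methane-making microbes yet can stimulate methane production, possibly by photosynthetic bacteria.

Their two effects pull in opposite directions, whereas yours could add, overstating the amino acid response. Stopping translation depletes NPRL2, a subunit of the mTORC1 inhibitor GATOR1. Its half-life is about 15 minutes when tagged and overexpressed, though its contribution to activation is unknown.

Supply the amino acids yourself. Withdraw them for 50 minutes using dialyzed serum, then add a warm, pH-neutral mixture, with glutamine, to normal medium levels. Hold serum and glucose constant, and lyse at 10 minutes alongside mock-treated starved wells.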